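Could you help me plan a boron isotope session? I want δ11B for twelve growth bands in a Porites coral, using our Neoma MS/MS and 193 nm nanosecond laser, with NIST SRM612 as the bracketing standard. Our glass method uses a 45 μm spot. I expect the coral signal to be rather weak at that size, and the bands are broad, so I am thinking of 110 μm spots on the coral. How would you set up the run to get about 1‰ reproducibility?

Use 80 μm spots on both the coral and the glass, with identical laser settings. On the Neoma MS/MS with a nanosecond laser, carbonate δ11B rises as the sample beam is widened beyond the glass beam. Pairing 110 μm with 45 μm would gain you signal, but you should expect the values to be too high. Neptune experience and a plasma-loading model both point to a fall, so a correction borrowed from either would go the wrong way.

1. Set both beams to 80 μm, never letting them differ by more than 10 μm. Use about 4.5 J/cm² and 12 Hz throughout.

2. Look at the 11B intensity on the coral. Reproducibility is typically better than 1‰ once it reaches about 40 mV.

3. Check your own set-up, since the rise may not carry over to every unit or tuning. Hold the glass at 80 μm and measure a homogeneous, boron-rich carbonate standard at half, equal and double the beam area. For round spots, those diameters are about 57, 80 and 113 μm. Cycle through the three sizes three times.

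4. Compare the mean at each size with the standard's accepted δ11B. Do not subtract the 80 μm result, which would make that size look perfect by definition. Expect the matched mean to agree with the accepted value within uncertainty.

5. If the coral ablates very quickly, also confirm accuracy at matched beams with a standard that ablates similarly.

6. Measure the twelve bands, bracketing them with glass under those same conditions.

If a narrow band calls for a smaller spot, take both beams down to 50 μm. Shrinking only the sample beam gives no detectable bias, although its poorer precision could hide a small one.

Should 80 μm give too little signal, verify a larger matched pair on the carbonate standard before using it. Otherwise, run the whole coral at 80 μm against glass at 80 μm.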